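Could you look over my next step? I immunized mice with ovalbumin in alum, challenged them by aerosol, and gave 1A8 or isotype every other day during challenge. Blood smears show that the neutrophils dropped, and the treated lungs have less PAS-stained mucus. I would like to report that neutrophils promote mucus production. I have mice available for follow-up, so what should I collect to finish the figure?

That conclusion could give neutrophils credit for the work of eosinophils. After alum priming and challenge, many lung eosinophils may bear Ly6G, and 1A8 can reduce both populations.

Make lung eosinophil numbers your priority. Select CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, and check them on cytospins. Identify both granulocytes without Ly6G, as your treatment masks it and a negative gate omits the very eosinophils you need. For eosinophils, neutrophils and CD4 T cells, work out percent loss from absolute counts: 100 × (1 − treated / isotype). Also stain challenged control lungs for eosinophil Ly6G against a fluorescence-minus-one tube.

Should eosinophils drop, add anti-CCR3 and its matched isotype. Make sure it leaves neutrophils intact and clears eosinophils at least as well as 1A8.

Your claim gains support if eosinophils survive 1A8, or if anti-CCR3 leaves mucus unchanged, which is quite possible. If both antibodies reduce mucus, look for an additional 1A8 effect in mice without eosinophils. For now, write that anti-Ly6G treatment reduced mucus and that either cell type may be involved.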